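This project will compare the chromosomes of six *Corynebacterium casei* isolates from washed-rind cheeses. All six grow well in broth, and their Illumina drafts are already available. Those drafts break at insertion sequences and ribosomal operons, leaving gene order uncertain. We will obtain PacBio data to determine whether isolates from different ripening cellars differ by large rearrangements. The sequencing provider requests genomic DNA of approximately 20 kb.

**Rationale.** The analysis depends chiefly on opening the cells without breaking their DNA. In the related *C. glutamicum*, mechanical disruption can reduce DNA to 2–8 kb, and the envelope can withstand prolonged detergent treatment. Mixed detergents with DTT and Zymolyase can release fragments near 20 kb. Corynebacteria lack the yeast β-1,3-glucan that Zymolyase is sold to digest, but the preparation also carries protease. That explanation is unproven, and support for the recipe is narrow even in *C. glutamicum*, so its use in *C. casei* requires a pilot.

**Pilot.** We will process one isolate with the complete recipe, alongside a matched tube lacking Zymolyase. Purified glucanase will not be substituted.

1. Cells from 25 ml of saturated culture will be collected at 4,000 × g for 5 minutes.
2. They will be suspended in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T.
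3. Tubes will be held at 50°C for 30 minutes, a stage intended to favor the protease.
4. Digestion will continue at 37°C for 3 hours with occasional gentle mixing, and any thickening will be recorded.
5. DNA will be extracted with phenol:chloroform:isoamyl alcohol and precipitated with isopropanol, using inversion and wide-bore tips throughout.
6. Yield will be measured by fluorometry and length by pulsed-field electrophoresis.

**Decision rules.** The other isolates will proceed only if the pilot supplies enough DNA near 20 kb. A thin lysate with little DNA will be treated as poor lysis, and a smear under 10 kb as shearing or degradation. The paired tube will indicate whether the enzyme contributes.

**Sequence analysis.** Because reads can be far shorter than the input DNA, we will examine their lengths separately. A rearrangement will be accepted only where reads cross its junctions into unique sequence.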